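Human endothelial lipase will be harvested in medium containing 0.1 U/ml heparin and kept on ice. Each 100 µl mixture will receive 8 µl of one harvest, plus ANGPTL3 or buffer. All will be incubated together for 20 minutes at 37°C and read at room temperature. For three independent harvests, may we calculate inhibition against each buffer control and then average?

Comments: An unstable protein is being held warm with a carried-over additive, which can distort a comparison by changing what happens during the hold. At 1 U/ml, heparin both shortens this lipase's half-life, from about 25 to 15 minutes, and blocks ANGPTL3.

Here, though, dilution leaves 0.008 U/ml, a level that does not alter ANGPTL3 inhibition. Each control also has the same carryover and incubation as its test samples, so background decay is already accounted for. Proceed as drafted.

1. Take the blank-subtracted linear slope for each well.
2. Calculate inhibition as 1 − (ANGPTL3 slope / buffer slope) within each harvest.
3. Report the mean and spread of the three values.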